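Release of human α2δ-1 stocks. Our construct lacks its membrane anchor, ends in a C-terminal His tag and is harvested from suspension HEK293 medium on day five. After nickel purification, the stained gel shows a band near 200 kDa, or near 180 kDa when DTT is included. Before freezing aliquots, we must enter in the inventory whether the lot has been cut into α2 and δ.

Check that reduction removes the C-terminus and real mass before entering "cleaved". This construct can drop 20 kDa on gels while mostly uncut.

1. Blot reduced and unreduced samples with anti-His. Signal remaining at 180 kDa indicates uncleaved protein, while released δ appears near 25 kDa.
2. Compare desalted samples, with and without reduction, by MALDI-TOF. Cleavage predicts losing about 11 kDa plus glycans, whereas one chain keeps its mass.
3. Repeat with denaturation if the answers differ, because incomplete reduction conceals cleavage.
4. Until then, enter "probably mostly uncleaved, unconfirmed", since mobility cannot decide.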